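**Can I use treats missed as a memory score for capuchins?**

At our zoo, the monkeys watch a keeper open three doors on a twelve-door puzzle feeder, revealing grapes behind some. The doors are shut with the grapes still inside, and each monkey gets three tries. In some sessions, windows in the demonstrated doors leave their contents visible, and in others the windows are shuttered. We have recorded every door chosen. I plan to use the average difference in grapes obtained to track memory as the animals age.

Look at each monkey's choices first. In adult humans, hiding a demonstration can make a well-practised minority copy it completely, failures too, which averages disguise as forgetting. Whether capuchins do this is uncertain, but your records can tell you.

Drop trials where all three demonstrated doors held grapes. Separately for open and shuttered sessions, identify animals that repeat the keeper's exact set at least half the time. Then calculate the gap with and without them. If it mostly disappears, do not call it a memory score, since those animals remembered every door.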